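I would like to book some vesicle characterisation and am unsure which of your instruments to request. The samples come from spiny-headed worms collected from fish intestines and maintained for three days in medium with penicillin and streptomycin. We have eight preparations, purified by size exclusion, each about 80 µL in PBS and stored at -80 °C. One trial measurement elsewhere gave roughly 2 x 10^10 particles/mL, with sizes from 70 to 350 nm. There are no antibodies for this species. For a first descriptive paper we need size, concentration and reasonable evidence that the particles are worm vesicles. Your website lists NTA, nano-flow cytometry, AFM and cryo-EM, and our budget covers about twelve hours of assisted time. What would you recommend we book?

I would book NTA and cryo-EM. Allow about four hours of NTA for size and concentration on all eight preparations, and eight hours of cryo-EM, including grid preparation, on two or three. Cryo-EM shows the membrane bilayer without antibodies. AFM adds little here, and nano-flow is mainly worthwhile if small vesicles missed by NTA become important.

For NTA, 5 to 10 µL diluted to 1 mL should suit. Cryo-EM needs 3 to 4 µL per grid, but your concentration is low, so screen one grid first and expect to pool and concentrate roughly tenfold. Negative-stain TEM is the fallback if grids remain sparse. Thaw once, on ice, and coordinate the bookings.

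Neither method proves worm origin. Gut bacteria can survive penicillin and streptomycin and shed vesicles of this size, and fish tissue can contribute too. Bring worm-free medium processed identically, and check any saved culture medium by plating or 16S qPCR. Before pooling, also run a mycoplasma PCR on that medium or a little of each preparation, since these small, wall-less bacteria escape plating, copurify with vesicles and can resemble them. If any are positive, leave them out and trial ciprofloxacin in future washes and cultures, checking that your species tolerates it.

Reserve about half of each preparation for proteomics, probably pooled, searched against acanthocephalan, fish and bacterial sequences. That costs extra but gives the best evidence of origin. Without it, describe them as vesicles from worm-conditioned medium.

When booking, please tell us whether the medium contained serum, which brings its own particles.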